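A score can be pushed around by a trait that nobody meant to measure. I've been reading about people sorting briefly flashed, masked symbols by shape or by meaning. If the hardest symbols to see share an answer under one rule, that rule scores better, probably because seeing nothing becomes a clue. Visibility passes for better processing.

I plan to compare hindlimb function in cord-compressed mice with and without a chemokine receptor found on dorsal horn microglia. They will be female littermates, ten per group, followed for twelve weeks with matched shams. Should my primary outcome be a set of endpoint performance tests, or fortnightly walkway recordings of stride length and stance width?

My groups could differ in a second trait that feeds the score, and that would pass for the trait I want. Gait is my sorting accuracy, and pain my visibility, since this receptor sits in sensory circuitry. Whichever genotype hurts more may look weaker.

A manipulation can spare motor capacity while heightening sensitivity, and the short, wide steps, probably guarding, then reverse the ranking. So I'll choose performance: swimming, which unloads the paws, and accelerating rotarod, both relative to shams. Rotarod waits until the endpoint in case training acts as rehabilitation. Gait will be secondary, paired with von Frey and tail flick tests at baseline and every fortnight.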